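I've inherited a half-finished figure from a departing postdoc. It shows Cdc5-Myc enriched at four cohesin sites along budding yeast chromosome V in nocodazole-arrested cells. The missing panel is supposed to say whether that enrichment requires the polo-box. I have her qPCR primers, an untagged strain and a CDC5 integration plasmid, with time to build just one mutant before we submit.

Cdc5 ChIP signal at cohesin sites largely survives loss of the phosphate pincer. H641A/K643M cripples phosphopeptide binding in a tube, yet I should expect around 50–70% of the enrichment to remain in cells. Since recruitment actually needs the polo-box and Scc1's priming serines, spending my one construct there would produce a misleading panel.

I'll make W517F/V518A/L530A, which damages the peptide-binding cleft and should bring the signal close to background. W517F/H641A/K643M is my fallback.

The cleft mutant can't sustain growth, so it goes under its native promoter in a strain with a repressible wild-type copy. I'll arrest in G1, repress for about 30 minutes, and release into nocodazole with repression maintained.

For each of the four sites, provided it lies on an arm, I'll plot (mutant − untagged)/(wild type − untagged) from ChIP/input values. A Myc blot belongs beside the plot to show comparable expression. Even then, these hydrophobic substitutions might affect folding, so the legend won't claim phosphorylation dependence without support from Scc1 serine mutants.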